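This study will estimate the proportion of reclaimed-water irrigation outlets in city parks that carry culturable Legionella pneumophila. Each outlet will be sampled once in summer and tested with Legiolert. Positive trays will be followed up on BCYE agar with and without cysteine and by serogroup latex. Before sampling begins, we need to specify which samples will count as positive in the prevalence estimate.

Some Legiolert wells that contain L. pneumophila yield weak growth on cysteine-free BCYE together with no latex reaction. This is established for Southern Nevada groundwater tested with Oxoid latex, and we will assume it is possible in reclaimed water. Excluding samples on those two results would risk underestimating prevalence.

Any positive sample that grows without cysteine or fails latex will therefore remain presumptive until its well fluid has been tested by species-specific mip qPCR, which depends on neither property. Colonies will not be substituted for fluid, since a pick from a mixed well could miss the target.

Cells from 1 mL of a large positive well will be pelleted (13,000 × g, 2 minutes), resuspended in 200 µL molecular-grade water and heated (95°C, 10 minutes). Reactions will contain 1 µL lysate, 5 µL SsoAdvanced Probes Supermix, 0.4 µL per primer, 0.25 µL of 20 µM probe and water to 10 µL. A negative result will trigger testing of further positive wells before exclusion.

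Prevalence will be the conventionally confirmed outlets plus those confirmed by qPCR, divided by all outlets sampled.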